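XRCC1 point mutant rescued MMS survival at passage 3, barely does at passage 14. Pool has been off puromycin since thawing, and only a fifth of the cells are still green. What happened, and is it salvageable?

Most of the pool has probably stopped expressing the construct, and yes, it should be salvageable. With only a fifth of the cells green, your MMS curve mostly reflects uncomplemented cells. The quickest fix is to thaw the earliest vial, add puromycin after a day or two of recovery, and confirm that it is over 90% green before assaying.

There are two likely causes, which can occur together:

- Nonexpressing cells took over. Eleven passages is plenty for a minority to expand, especially if the mutant slows growth. Reselection fixes this.
- The promoter was silenced, which is common with CMV. Reselection helps for a while, but the more durable fix is an EF1α or PGK promoter, with resistance on the same transcript as XRCC1.

To check, sort green and dark cells, blot both for XRCC1, and repeat the MMS curve alongside wild type and empty vector. If the green cells rescue as they did at passage 3, you have your explanation. Genomic qPCR for the vector in the dark cells will separate silencing (still present) from takeover by cells lacking it. If green cells have normal XRCC1 levels but fail to rescue, sequence the insert, test for mycoplasma and make a fresh pool.

If you have no early vial, freeze some cells now and reselect the rest at your original dose, typically 1 to 2 µg/mL for five to seven days, with untransduced cells as a kill control. Sort instead if resistance has its own promoter, since dark cells may survive the drug.

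Once the pool is back, bank several vials, maintain it in puromycin, and use it within about six passages. Remove the drug a couple of days before MMS treatment and record the green fraction at each plating. Check your wild type pool too, because unequal drift can create or hide a mutant phenotype, and repeat any comparisons that relied on late passages.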